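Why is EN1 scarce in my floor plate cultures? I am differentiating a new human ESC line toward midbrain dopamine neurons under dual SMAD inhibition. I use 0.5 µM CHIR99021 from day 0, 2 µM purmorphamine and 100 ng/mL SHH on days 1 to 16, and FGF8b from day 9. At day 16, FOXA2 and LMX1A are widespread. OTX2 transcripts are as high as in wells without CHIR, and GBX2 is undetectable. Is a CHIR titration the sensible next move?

Yes, titrate CHIR. Low EN1 alongside plentiful FOXA2 and LMX1A can arise when purmorphamine is removed after about a week, since those markers appear before Hedgehog stimulation has finished contributing to midbrain identity. Your cells receive both agonists right up to harvest, so early withdrawal cannot explain this.

Your OTX2 result points toward insufficient WNT activity. The cells are probably too anterior, and neighboring diencephalic progenitors can express FOXA2 and LMX1A too.

Try a narrow series around 0.8 µM, such as 0.5, 0.7, 0.8, 0.9 and 1.0 µM, starting on day 0. Leave the other factors and the collection day alone. Look for a dose at which OTX2 transcripts dip modestly without GBX2 coming on.

Within that range, stain and choose the dose giving the largest proportion of nuclei positive for both EN1 and LMX1A. Make sure these cells retain FOXA2 and OTX2 and that KROX20 stays low, because too much CHIR can produce hindbrain cells that also express EN1. Confirm your choice in independent differentiations, as the useful window can be narrow.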